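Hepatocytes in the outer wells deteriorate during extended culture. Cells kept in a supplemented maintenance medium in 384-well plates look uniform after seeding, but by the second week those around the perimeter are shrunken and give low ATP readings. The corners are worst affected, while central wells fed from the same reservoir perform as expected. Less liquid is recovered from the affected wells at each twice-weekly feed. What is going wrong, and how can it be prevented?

This is almost certainly evaporation. Perimeter wells lose water fastest, especially at the corners, so salts and supplements concentrate between feeds and the cells suffer repeated hyperosmotic stress. The low recovered volumes and healthy central wells point away from a seeding or medium problem.

The most dependable fix is to fill the outer two rows and columns with 80 to 100 µL of sterile water or PBS and use the inner 240 wells. Add a low-evaporation lid or a gas-permeable seal specified for low moisture loss. Keep the incubator pan full, place plates away from the fan and door, and minimise door openings. Feeding every two days also limits the concentration reached. Keep culture volumes around 50 µL, since deeper medium reduces oxygen delivery to hepatocytes.

Before committing more cells, incubate medium-only plates for four days under the old and new conditions, then compare volume or osmolality in corner and central wells. Aim for a difference below about 5%. If losses persist, or you need all 384 wells, keep plates in a vented box with a tray of sterile water, and check the incubator's humidity and door gasket.

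Exclude the affected wells from existing data, because normalisation cannot undo the cell stress or altered compound concentrations, and randomise treatment positions in future runs.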